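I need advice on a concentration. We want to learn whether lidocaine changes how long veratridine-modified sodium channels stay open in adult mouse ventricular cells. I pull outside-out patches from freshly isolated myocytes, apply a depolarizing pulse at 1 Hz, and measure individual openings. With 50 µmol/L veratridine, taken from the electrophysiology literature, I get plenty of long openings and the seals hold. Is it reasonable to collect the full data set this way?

Dropping hastily to nanomolar veratridine would give you too few modified openings for reliable open times. Doses near 20 nmol/L suit intact, paced myocytes, where a small sodium leak can build over successive beats into calcium overload. Your patches are excised and their voltage is imposed, so there is no cytoplasm to load. Channel-level potency is the right guide. Stay at 50 µmol/L, record before, during, and after lidocaine with identical pulses, and compare open-time distributions within each patch.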